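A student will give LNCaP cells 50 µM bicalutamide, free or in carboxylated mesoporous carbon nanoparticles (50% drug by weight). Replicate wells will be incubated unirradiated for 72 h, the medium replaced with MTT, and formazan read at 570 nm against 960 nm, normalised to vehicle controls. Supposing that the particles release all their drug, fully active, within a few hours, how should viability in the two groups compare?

Let's follow a cell in each well. With free drug, it meets 50 µM bicalutamide immediately. With particles, it reaches the same exposure within a few hours. Androgen receptor blockade and the resulting slowdown in growth develop over days, so losing a few hours out of 72 should barely register. Both cells arrive at the assay with nearly the same drug history.

The second cell also has carbon settling on it, and we should ask whether that kills it independently. Our dose is about 21.5 µg/mL of drug, so 50% loading brings about 21.5 µg/mL of carbon. To separate the groups clearly, the carrier would need to cost roughly 10 to 20% of the viable signal. That is unlikely for carboxylated carbon at this modest dose, which is usually well tolerated. With no irradiation, there is no laser heating to add. Cells given empty particles would confirm this.

Then we change the medium and add MTT. Suspended particles leave, but attached and internalised ones stay, and they can absorb light or retain some formazan. We started with only about 2 to 4 µg of carbon in a typical 96-well volume, and only part remains. Because carbon absorbs broadly and formazan does not absorb at 960 nm, the reference subtracts much of its contribution. Solvent extraction should recover most of the formazan. We might see a small offset, which the empty-particle wells would also reveal, but probably not a substantial difference. The medium change should be gentle because LNCaP cells detach easily, although both groups face that equally.

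We should expect approximately equal viability in the two groups, both below the vehicle control. With rapid, complete release of fully active drug and no irradiation, the particles offer no reason for appreciably greater or lesser potency at 72 hours.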